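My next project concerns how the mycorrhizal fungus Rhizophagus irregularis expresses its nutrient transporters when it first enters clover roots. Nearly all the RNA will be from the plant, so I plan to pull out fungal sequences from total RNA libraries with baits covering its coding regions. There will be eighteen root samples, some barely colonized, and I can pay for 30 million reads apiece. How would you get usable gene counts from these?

Find out how much of your capture is rRNA before making all eighteen libraries. Coding baits don't guarantee coding reads. For Brugia malayi in mosquito tissue, leftover rRNA makes total RNA capture roughly two to six times costlier in reads than capture after poly(A) selection. Findings differ between labs, and your roots need their own test.

1. Capture the least colonized sample from total RNA and give it a small sequencing run.
2. Map to clover and fungus simultaneously. Keep reads with multiple alignments, or the rRNA repeats will be hidden.
3. Count fungal coding reads, excluding genes that overlap rRNA.
4. Estimate depth as wanted coding counts / (fungal share of all reads × coding share of fungal reads).

At 30 million or less, proceed with total RNA. If rRNA pushes the figure higher, capture a poly(A)-selected portion of the same extract. When both fall badly short, revisit colonization, baits and annotation. When the selected portion wins, use selection for the whole set.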